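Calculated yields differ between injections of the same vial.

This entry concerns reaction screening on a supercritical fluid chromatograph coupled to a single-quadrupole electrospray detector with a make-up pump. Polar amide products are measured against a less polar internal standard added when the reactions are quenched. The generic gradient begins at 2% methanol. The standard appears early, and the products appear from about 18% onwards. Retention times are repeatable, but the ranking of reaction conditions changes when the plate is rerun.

A peak that enters an electrospray source in mostly CO2 can have an erratic area at a perfectly steady retention time, because the spray can pulse. Make-up flow does not guarantee protection. When that peak is the standard, its noise passes into every yield.

1. Confirm the methanol level at which the first compound you must quantify elutes, allowing for gradient delay.
2. Begin a few points below it, rather than staying low for the standard's sake. For 18%, try 14%.
3. Inject one quenched mixture about six times under each programme. Compare relative standard deviations for the standard, the products and their ratios. Scatter in early peaks alone, with steady UV areas, points to pulsing.
4. Check resolution. If the standard now runs in the solvent front, or the ratios are noisier than the raw product areas, replace it with one eluting among the products.

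This remedy has had little testing and interfaces differ, so do not skip the replicates. It is unsuitable when your compounds need low methanol levels to separate.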